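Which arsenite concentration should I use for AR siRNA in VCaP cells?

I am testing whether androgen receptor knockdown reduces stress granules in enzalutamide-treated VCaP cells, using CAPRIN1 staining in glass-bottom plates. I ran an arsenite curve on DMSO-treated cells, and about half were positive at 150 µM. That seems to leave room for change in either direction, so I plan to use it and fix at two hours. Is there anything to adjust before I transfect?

Redo the curve with enzalutamide present, and expect to end up near 20 µM. The antagonist makes AR-positive cells assemble granules under stress that would otherwise do nothing, so a DMSO midpoint is too harsh. Beyond about 100 µM, the knockdown effect vanishes, probably because general stress overwhelms AR's supporting role.

Treat control-siRNA wells for 24 hours with 10 µM enzalutamide or DMSO, then for 60 minutes with 0, 10, 20, 50 or 100 µM arsenite. You want the smallest dose at which drug-treated wells have obvious granules and DMSO wells look unstressed. Enzalutamide alone should also give only background.

Drop the two-hour endpoint too, since knockdown merely slows assembly. Compare the siRNAs under both agents at 30, 60 and 75 minutes. Look for fewer positive knockdown cells at the first two times and convergence around the third, and call that a delay.

The window is based on a single line and siRNA, so follow your own controls' pace and verify with a second siRNA.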